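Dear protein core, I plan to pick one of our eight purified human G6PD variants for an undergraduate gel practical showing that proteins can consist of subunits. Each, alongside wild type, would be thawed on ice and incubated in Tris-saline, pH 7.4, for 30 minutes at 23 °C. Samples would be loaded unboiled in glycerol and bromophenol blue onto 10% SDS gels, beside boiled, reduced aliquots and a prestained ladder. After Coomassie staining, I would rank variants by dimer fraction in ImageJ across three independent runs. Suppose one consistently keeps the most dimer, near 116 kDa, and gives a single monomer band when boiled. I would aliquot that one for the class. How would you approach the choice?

The dimer band on your gel will be whatever survives the trip from tube to stain. G6PD has subunits of about 59 kDa and forms dimers and tetramers in solution. Your loading mix has no SDS, but the protein meets detergent during the run, where some assemblies will fall apart. The ranking therefore reflects survival during electrophoresis as well as the amount of dimer originally present. That would matter if you were reporting dimerization affinity, but your students need a dimer that survives this very procedure, so you are selecting for the right property.

Some protein could also remain in the well as aggregate or run as tetramer, flattering a ratio calculated from only the dimer and monomer bands. However, you will see directly whether the dimer band is strong enough to teach from. Unboiled proteins and prestained markers can both migrate anomalously, so 116 kDa is approximate, but the roughly twofold difference should be obvious.

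The upper band could in principle be a contaminant, although its disappearance into a single monomer band in a purified preparation makes that unlikely. It could also contain disulfide-linked chains, which boiling and reducing together would not distinguish from a noncovalent dimer. Your lesson makes no claim about which bonds hold the chains together, and G6PD really is oligomeric, so the demonstration stands.

Finally, some variants are unstable during storage or without added NADP+. Your screen already includes thawing and half an hour at room temperature in the working buffer, so one that performs consistently over three runs has passed a reasonable rehearsal of the practical.

I would go ahead as planned and aliquot the variant that consistently keeps the most dimer and converts cleanly to monomer. I am fairly confident that the risk of it failing or misleading the class is low.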